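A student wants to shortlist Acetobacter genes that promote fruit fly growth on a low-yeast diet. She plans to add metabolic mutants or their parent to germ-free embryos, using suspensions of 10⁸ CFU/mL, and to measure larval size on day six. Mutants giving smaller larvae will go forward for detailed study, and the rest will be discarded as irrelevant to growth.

Question 1. Why could her shortlist be incomplete?

A large inoculum can conceal a real contribution. In Aedes aegypti, E. coli fatty acid degradation mutants equal their parent at 10⁸ CFU/mL but yield fewer adults near 10³ CFU/mL, even when colonising normally. Something similar is plausible in flies.

Question 2. How can she find out?

She should test one seemingly normal mutant beside the parent at both concentrations, with matched food and uninoculated vials. She should plate the suspensions and, if the parent fails at 10³, move up to its lowest reliable dose. She then compares larval size within each dose and counts live bacteria in food and larvae. Low mutant counts would send her to investigate growth or colonisation first.

Question 3. Which genes should she keep?

If the mutant lags only at the small inoculum despite normal counts, she should screen the collection at that dose too. She should keep hits confirmed by complementation, and dismiss a gene on this diet only when its low-dose confidence interval also excludes an important size reduction.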